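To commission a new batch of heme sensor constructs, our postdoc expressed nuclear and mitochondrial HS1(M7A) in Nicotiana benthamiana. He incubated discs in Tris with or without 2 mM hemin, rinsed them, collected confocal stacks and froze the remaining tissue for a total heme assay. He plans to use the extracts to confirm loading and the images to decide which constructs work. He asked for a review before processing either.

Neither measurement can settle the question. Surfactant-free hemin can leave sensors unmoved throughout the cell, cytosol included, most likely because it enters poorly. Extracts cannot confirm loading, because they also count hemin stuck to the surface.

He should add a cytosolic construct and repeat the test by manipulating endogenous synthesis in leaves of equal age. One series gets 0, 0.5, 1 and 2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, for roughly 24 hours in the dark. Another gets 0, 125, 250 and 500 µM gabaculine for 24 hours.

For each region, he should calculate summed EGFP divided by summed mKATE2 and compare it with the corresponding mock. The precursor increases heme and should depress this ratio, while the inhibitor should lift it. This applies to mitochondria, cytosol and plastids. Nuclei respond too weakly for validation.

Opposing shifts, with a baseline unrelated to expression level, justify trusting a construct even if total heme stays steady. Because other groups have had mixed results, he should retain a hemin arm and see for himself.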